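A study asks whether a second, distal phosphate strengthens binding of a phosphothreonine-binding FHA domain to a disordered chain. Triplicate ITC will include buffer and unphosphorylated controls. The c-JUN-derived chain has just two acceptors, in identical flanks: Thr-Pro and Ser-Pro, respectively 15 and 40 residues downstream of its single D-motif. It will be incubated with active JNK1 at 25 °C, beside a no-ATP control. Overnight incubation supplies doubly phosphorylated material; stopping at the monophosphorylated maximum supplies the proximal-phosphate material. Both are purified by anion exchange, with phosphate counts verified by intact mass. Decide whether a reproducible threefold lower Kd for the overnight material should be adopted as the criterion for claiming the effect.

Stopping a kinase reaction at the monophosphorylated maximum yields a defined species only when one site reacts much faster than the other. The expectation that the nearer site goes first comes from docking, which raises the local concentration of acceptors at a suitable distance from the D-motif. In native c-JUN, however, the rapidly modified nearer sites are serines and the slower, more distant ones are threonines, so position and residue preference act together. Here they are opposed. Position may favour the threonine at 15 residues, but JNK1 tends to prefer serine, and a disordered chain can readily deliver a site 40 residues away, though results differ between labs on whether residue preference outweighs distance. Identical flanks do not remove that competition.

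The monophosphorylated pool may consequently contain substantial distal phosphoserine. Intact mass cannot distinguish the positional isomers, and anion exchange cannot be assumed to resolve species of the same charge. The no-ATP, buffer and unphosphorylated controls address other problems, while triplicates would simply reproduce the mixture.

This matters because an FHA domain binds phosphothreonine and largely ignores phosphoserine. If only a third of the pool carried the threonine phosphate, titrating it into the domain at its nominal concentration could give an apparent Kd about three times too high. The overnight material, with every threonine phosphorylated, would then appear threefold tighter even if the distal phosphate contributed nothing. A freely fitted stoichiometry might expose the inactive fraction, but it is poorly constrained for weak binding and easily attributed to concentration error. Incomplete overnight phosphorylation, by contrast, is excluded by purification and mass.

The threefold criterion should not be adopted for these preparations. The proximal-phosphate material should instead come from a chain with the distal serine replaced by alanine, phosphorylated to completion, so that its single phosphate must be on threonine. The substitution lies 25 residues from the binding site in a disordered chain and is unlikely to affect affinity itself. A reproducible threefold lower Kd against that reference would support the claimed effect.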